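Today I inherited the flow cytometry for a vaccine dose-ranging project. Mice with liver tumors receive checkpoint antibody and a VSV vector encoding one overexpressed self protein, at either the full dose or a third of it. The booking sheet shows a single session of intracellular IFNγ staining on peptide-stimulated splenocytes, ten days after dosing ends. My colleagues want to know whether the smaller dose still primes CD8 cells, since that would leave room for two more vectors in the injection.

A quick report from that session could call the smaller dose inactive when its response has simply not surfaced yet. Self-reactive CD8 cells can increase between days 10 and 30, just when I would expect antiviral cells to decline, and a reduced dose can keep them below detection early. Using a cytometer does nothing to change that biology.

Here is what I need to arrange.

1. I will book the decisive staining about 30 days after dosing ends, with separate mice at day 10 purely for kinetics.
2. I will allocate animals to dates now and use our survival records to start treatment early enough for controls to finish. Deaths go in the report, since losing weak responders can mimic a rise.
3. At each date, each dose gets an irrelevant-antigen vector control with matching pfu and antibody. I also need an antibody-only group, because blockade can raise antitumor responses and irrelevant vector can dampen them.
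4. I will stimulate with candidate peptides, tumor cells, unrelated tumor cells and a VSV peptide, leaving one tube unstimulated. Cell numbers, incubation and gates stay constant across sessions.
5. I will subtract the unstimulated percentage of IFNγ-positive CD8 cells from the stimulated percentage. Multiplying by 10,000 gives net responders per million CD8 cells. These cells may be rare, so I must collect plenty of events.
6. The smaller dose passes if its late, antigen-specific signal exceeds its matched control. If it is marginal but increasing, I will sample later. When we move to mixtures, I will compare vectors at equal doses and retest negatives singly at full dose.

Support for this delay is slim and comes from ELISPOT, so I will check doubtful samples that way and assume no particular fold increase. Tumor control will have to be measured separately.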